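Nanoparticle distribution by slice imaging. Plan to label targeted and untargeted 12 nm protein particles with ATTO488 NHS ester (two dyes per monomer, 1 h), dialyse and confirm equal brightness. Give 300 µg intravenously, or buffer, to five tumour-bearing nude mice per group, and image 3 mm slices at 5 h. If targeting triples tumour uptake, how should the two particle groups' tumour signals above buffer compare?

The NHS ester attaches ATTO488 to lysines through stable amide bonds, and dialysis removes unreacted dye. With equal brightness and matched imaging, fluorescence above buffer scales with the amount of particle delivered. Could dye released in blood mimic uptake? Little should detach within 5 h, and this small, hydrophilic dye is rapidly cleared into urine, with little reason to collect in tumour. Both particles also share the same linkage, so release should not appreciably distort the comparison.

After subtracting the buffer group's autofluorescence, the targeted tumours should give about three times the signal of the untargeted tumours, allowing for scatter among five mice. The raw intensity ratio will be smaller.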